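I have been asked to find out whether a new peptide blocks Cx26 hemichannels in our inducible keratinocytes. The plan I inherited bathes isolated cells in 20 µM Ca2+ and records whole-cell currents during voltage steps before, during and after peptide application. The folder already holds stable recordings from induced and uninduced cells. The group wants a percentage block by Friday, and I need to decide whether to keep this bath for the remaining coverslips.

Keratinocytes at 20 µM make me pause. If I were adding Ca2+ back and integrating GCaMP6s fluorescence, most of my signal would come from a broad wave following the initial spike. Preincubating at 20 rather than 60 µM can abolish that wave, possibly by disabling amplification from intracellular stores. I would then choose the starting concentration to preserve it.

But these recordings measure current through the membrane. No delayed Ca2+ wave stands between channel opening and the number I report, and low Ca2+ simply gives me open channels to block. The recordings are stable, so I will keep the bath.

For each cell, I will measure current at the same voltage and time within the step. I will divide by capacitance and subtract the mean current density of uninduced cells. Percentage block is then 100 × (1 − corrected current with peptide / corrected current before peptide). Vehicle applications and washout will help me distinguish block from rundown, and 100 µM flufenamic acid will be my reference inhibitor. The remaining coverslips can go ahead as planned.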